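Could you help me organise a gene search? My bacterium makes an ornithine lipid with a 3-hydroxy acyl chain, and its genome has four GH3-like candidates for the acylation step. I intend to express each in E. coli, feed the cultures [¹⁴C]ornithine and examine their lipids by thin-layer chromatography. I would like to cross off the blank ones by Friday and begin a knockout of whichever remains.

Friday's list could have the right gene crossed off. The GH3-like enzyme OlsH is clearly active in supplemented lysate although it can yield nothing detectable in living E. coli, a result with little documentation and no settled cause. Your candidates might share that behaviour, so add these reactions.

Adjust lysates of all four strains and an empty-vector strain to 1.5 mg/mL protein. Test each with palmitate and, separately, your lipid's hydroxy acid. Don't omit palmitate, since the hydroxy acid gives far less signal with OlsH.

Per tube, dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100 and sonicate for 20 minutes in 10 µL of 1 M Tris, pH 7.9. Complete to 200 µL with 100 µL lysate, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine. Allow 30 minutes at 30 °C, then extract by Bligh–Dyer and run your plates.

Knock out the candidates that give a spot missing from the control. Cross off the others only after checking their solubility, alternative substrates and a known active enzyme.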